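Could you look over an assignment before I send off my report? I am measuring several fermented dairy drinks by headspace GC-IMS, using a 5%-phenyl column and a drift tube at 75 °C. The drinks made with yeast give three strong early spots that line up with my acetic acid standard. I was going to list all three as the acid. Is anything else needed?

Run ethyl acetate and diacetyl standards alongside the acid, each in its own vial. Together they can mimic all three spots, although some setups resolve them, so check yours. The acid itself can escape detection in dairy even near 700 mg/L.

Next, measure a comparable low-yeast drink with at least as much assayed acetic acid. If the spots are missing, report the acid by separate assay and tentatively rename only spots matching the other standards. If diacetyl overlaps the acid, try a polar column or, hardware permitting, a drift tube around 120 °C.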